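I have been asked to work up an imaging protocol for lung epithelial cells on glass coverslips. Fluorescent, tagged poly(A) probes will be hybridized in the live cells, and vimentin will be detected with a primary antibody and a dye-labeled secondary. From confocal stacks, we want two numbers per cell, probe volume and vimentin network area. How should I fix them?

One preparation has to serve both an RNA and a protein, which makes me pause. A treatment that suits one partner can weaken a signal requiring both, without spoiling either image. I know that in proximity ligation between these probes and vimentin, paraformaldehyde gives fewer puncta than methanol and acetone, perhaps because crosslinking obstructs the antibodies or enzymes.

But that loss appears in the ligation readout, and I have no ligation. My two numbers come straight from probe fluorescence and ordinary immunostaining, which look much the same under either fixation.

So the familiar method will do. After delivery I'll give the cells 15 minutes in growth medium, fix for 10 minutes in 1% paraformaldehyde in PBS, and permeabilize for 5 minutes in 0.2% Triton X-100. Then I'll stain and image as usual.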